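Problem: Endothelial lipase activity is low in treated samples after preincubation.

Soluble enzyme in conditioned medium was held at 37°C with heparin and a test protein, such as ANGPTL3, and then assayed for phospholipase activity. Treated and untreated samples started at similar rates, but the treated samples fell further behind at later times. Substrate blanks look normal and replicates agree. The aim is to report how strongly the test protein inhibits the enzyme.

Assigning the whole shortfall to the test protein may report inhibition where none occurred. At 1 U/ml, heparin can make soluble endothelial lipase decay about 1.7 times faster, enough to mimic roughly 40% inhibition in half an hour. That dose also prevents ANGPTL3 from inhibiting. Dividing by starting activity corrects neither effect. The essential remedy is a heparin-only baseline at every time point.

1. Total the heparin in each sample, including any from harvesting, and equalize carryover. A residual 0.008 U/ml is not expected to alter ANGPTL3 inhibition, but check stability against enzyme harvested without heparin.
2. Prepare four conditions on ice: enzyme alone, with heparin, with test protein, and with both. Add heparin first, because it does not reverse prior ANGPTL3 inhibition.
3. Transfer them to 37°C, as ANGPTL3 works poorly when cooler. Withdraw samples at 0, 5, 10, 20, 30 and 60 minutes.
4. Read at room temperature, where spontaneous loss is much slower. Take the linear slope and subtract the blank.
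5. Fit ln(activity) against time, omitting values near background. The half-life is ln(2)/k, where k is the negative of the fitted slope. If the plot bends, interpolate the time to half activity. Compare conditions within one enzyme preparation.
6. Report inhibition as 1 − (activity with test protein / activity without it), always pairing samples of identical heparin concentration and incubation time.
7. Spike heparin into an incubated control just before reading. An instant drop points to assay interference, while a difference that needs incubation points to inactivation.

When ANGPTL3 is completely blocked, expect the two heparin curves to coincide and to decline faster than enzyme alone.

Support for this destabilization is limited to unpurified enzyme at one dose, and its mechanism is unknown. Rely on your own half-lives, and do not extrapolate to other doses, other lipases, cell-bound enzyme or living animals.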